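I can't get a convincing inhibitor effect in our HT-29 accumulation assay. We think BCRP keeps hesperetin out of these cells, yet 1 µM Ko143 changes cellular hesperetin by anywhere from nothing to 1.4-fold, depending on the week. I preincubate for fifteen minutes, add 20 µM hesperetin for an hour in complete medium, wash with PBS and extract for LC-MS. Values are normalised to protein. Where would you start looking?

I'd start with the conjugates. HT-29 cells glucuronidate flavonoids readily, and BCRP mainly exports hesperetin's glucuronides and sulfates. The parent diffuses easily, so it may barely respond even when Ko143 works. In order, I'd check these:

1. You may be measuring the wrong species. Analyse cells and medium with and without glucuronidase/sulfatase. Ko143 should raise cellular conjugates and lower those outside.
2. BCRP activity may be low or variable. Fix the passage range, seeding density and assay day, and include Hoechst 33342 or pheophorbide a with and without Ko143.
3. Hesperetin may escape during washing. Use two ice-cold rinses, under 30 seconds in total, and extract immediately.
4. Your dosing may mask the effect. Serum binds both compounds, and 20 µM could saturate conjugation or export. Try 1 to 2 µM in HBSS for 15 and 60 minutes, keeping fresh 1 µM Ko143 present throughout.

One plate combining the control substrate and conjugate measurements should separate these. If the control doesn't respond to fresh Ko143, check BCRP expression and consider Caco-2 cells. If it responds but neither hesperetin nor its conjugates do, BCRP probably isn't the main route here. Try MK-571 for MRPs next, bearing in mind that it can also inhibit conjugation.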